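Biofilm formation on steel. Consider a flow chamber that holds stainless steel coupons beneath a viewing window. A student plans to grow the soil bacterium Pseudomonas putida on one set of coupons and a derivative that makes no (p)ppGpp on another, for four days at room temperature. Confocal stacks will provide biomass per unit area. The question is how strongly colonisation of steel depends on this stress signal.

A confocal stack shows where cells are, but it does not show whether they are fixed there. This matters when a mutant leaves very little material. In plastic flow cells flushed after three days, (p)ppGpp-deficient mutants of several species leave only residual aggregates, at least in some strains. Under other conditions, such mutants have been reported to form attached monolayers. Neither outcome can be assumed for P. putida on steel.

Counting everything would understate the defect if the material were loose. Lifting out the coupons and rinsing them would overstate it if the material were fragile biofilm. The comparison should therefore be made twice, with the coupons left in the chamber.

Begin by establishing that the mutant grows in liquid culture in the chosen medium and that complementation restores biofilm. At the end of growth, feed in SYTO 9 and propidium iodide (1:5) at the usual rate. These reveal filaments and dead cells, although viability is no guide to attachment.

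Record the coordinates of several fields for each strain. While the growth flow continues, take a short time-lapse to detect drift and a z-stack to measure biomass. Next, flush mutant and parent at the same rate for the same time, using a flow well above the growth rate that the parent's structures can withstand. State it in ml/h with its duration, because pump speeds do not transfer between systems. Revisit the coordinates and repeat the stacks.

For each stage, calculate R = mutant biomass per area ÷ parent biomass per area. Describe cells that drifted as unattached. Stationary clumps lost in the flush are termed easily dislodged, which covers both settled and weakly bound material. A partial defect requires residue that remains in place, while a cleared coupon does not prove that biofilm was absent.

If R is about the same at both stages, the student should image the remaining coupons without flushing. If R falls, the student should report both values.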